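Can a working protein fail a working assay? The yeast complex CORVET ties membranes together, yet looks inactive on vesicles made for its less demanding relative, HOPS. Among other things, it needs several times more of one signalling lipid. A level borrowed from an easy responder can hide a real ability.

Exercise.

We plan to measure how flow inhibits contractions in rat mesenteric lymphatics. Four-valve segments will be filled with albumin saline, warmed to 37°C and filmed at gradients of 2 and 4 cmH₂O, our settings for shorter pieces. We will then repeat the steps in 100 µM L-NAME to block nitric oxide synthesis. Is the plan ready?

Solution. The stimulus was chosen for another preparation, and anything driven below its threshold looks incapable. The gradient corresponds to the lipid level, and the long segment to CORVET. Its greater resistance probably leaves too little shear, so healthy vessels would be scored as insensitive to flow.

Revise the plan. Segments with three or four valves rarely respond at these gradients, whereas most two-valve segments do, so cut them shorter. If length is essential, add 1 mM L-arginine to the luminal saline, which lets most respond. Because arginine often defeats 100 µM L-NAME, do the blockade in separate, unsupplemented two-valve vessels.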